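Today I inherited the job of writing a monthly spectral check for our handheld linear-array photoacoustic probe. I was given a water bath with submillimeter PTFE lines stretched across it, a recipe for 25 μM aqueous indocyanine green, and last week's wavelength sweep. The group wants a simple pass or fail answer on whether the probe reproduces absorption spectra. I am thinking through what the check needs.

Ordinarily I would normalize by pulse energy and compare with the cuvette, but that could fail a healthy probe. Aqueous ICG binds to PTFE and seemingly aggregates, so I should anticipate wall signal, bands of closer height and a peak some 20 nm too red.

I need absorbers that stay in solution. I'll match copper and nickel sulfate to the dye's peak absorbance, take cuvette readings A of all three, and scan them with a water blank in identical, evenly illuminated lines.

I'll examine transverse images first. A ring unique to ICG implicates the wall. My array's limited view may reduce rings to arcs, and if the sulfates look hollow too, I must suspect bandwidth or reconstruction.

Then I'll extract S over each line and its wall, minus background, and form P(λ) = S(λ) × A_copper(λ) / S_copper(λ). Passing will mean that nickel reproduces its cuvette shape, since copper cannot fail. An ICG-only mismatch sends me to the sample.

The shift is poorly characterized across conditions, so I won't hard-code it. I'll also flush and rescan for leftover dye.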